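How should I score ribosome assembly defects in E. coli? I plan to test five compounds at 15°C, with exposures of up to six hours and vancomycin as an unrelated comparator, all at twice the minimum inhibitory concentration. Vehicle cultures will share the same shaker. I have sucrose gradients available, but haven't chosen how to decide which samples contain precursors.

Best answer: People usually worry that cold itself disturbs assembly, but your vehicle cultures account for that. The harder issue is that a gradient reports just one property, so different particles with matching values merge under the name you had in mind. Leaf immunoblots offer an example: without reductant, unexplained background, probably on Rubisco, can land just where a target's complex should.

For you, the ambiguous spot is 40S. Large-subunit precursors sediment there, but so can a particle arising after six hours of vancomycin, possibly from lysis. Evidence is limited, but scoring every extra peak risks false hits.

Even your unrelated drug may therefore add a peak, so require three things. The particle should appear early: add [14C]-uridine with the drug and sample at four minutes, one hour and six hours. It should contain immature rRNA and assembly factors. And after washout, its label should reach mature ribosomes during a three-hour chase with 1000-fold unlabeled uridine.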